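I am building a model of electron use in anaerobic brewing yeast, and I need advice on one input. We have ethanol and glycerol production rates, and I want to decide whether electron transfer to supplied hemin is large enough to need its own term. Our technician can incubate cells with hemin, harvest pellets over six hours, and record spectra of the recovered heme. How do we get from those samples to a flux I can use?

Your flux will depend heavily on how the heme comes off the pellets. The familiar 40% pyridine reagent causes additional ferrous signal to develop when applied to yeast, probably by lysing them. Your model would count that as electron export, and there is no accepted factor for subtracting it.

Ask your technician to work without oxygen or ferricyanide and give each pellet a 1–2 minute rinse in 600 µL of 10% pyridine, 0.2 M NaOH. The cells must then be spun out immediately. Pyridine goes up to 20% afterward, by combining 500 µL of cleared extract, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Read the sealed sample repeatedly to make sure it is steady, then reduce it fully with dithionite.

Divide the initial corrected A557 by the final one and regress this fraction on hours of incubation. Leave the intercept free, as up to about a fifth may appear reduced at the start. Each heme takes one electron, so slope times moles of hemin supplied, divided by biomass, estimates net flux. That assumes the recovered heme represents the whole pool, so check recovery before deciding on the term.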